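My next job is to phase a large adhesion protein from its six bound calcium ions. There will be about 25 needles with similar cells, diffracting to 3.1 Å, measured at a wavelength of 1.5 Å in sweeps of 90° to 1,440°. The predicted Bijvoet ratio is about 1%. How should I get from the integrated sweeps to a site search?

Everything rests on a sliver of each measurement, collected from many unequal sources. Any inconsistency left after bringing them onto a common scale competes with that sliver, and more observations needn't cure it.

For me, the sliver is the calcium signal. Equally weak sulfur signals can disappear in AIMLESS, probably for this reason. Calcium may behave differently, but accepting a default merge could make usable needles look worthless.

I'll therefore treat the merging program as a choice that could decide the outcome. All the consistently indexed, unmerged sweeps go into phenix.scale_and_merge, with Friedel mates separate, for local scaling and anomalous weighting. My shortest sweep is a sixteenth of my longest, so I'll lower minimum_datafile_fraction from 0.30 to 0.05, checking that this is below the ratio of observation counts. I'll compare half-set anomalous correlations and SHELXD results against an AIMLESS merge before rejecting needles or requesting more.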